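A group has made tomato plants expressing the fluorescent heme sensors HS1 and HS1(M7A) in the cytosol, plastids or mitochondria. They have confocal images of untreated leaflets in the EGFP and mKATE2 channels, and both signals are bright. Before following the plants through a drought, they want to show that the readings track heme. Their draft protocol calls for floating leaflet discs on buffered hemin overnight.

A heme sensor reports only the exchangeable, or labile, heme that reaches its own compartment. Bound heme quenches EGFP, while mKATE2 tracks the amount of sensor. For each region, therefore, calculate

R = summed EGFP intensity / summed mKATE2 intensity.

Sensor abundance should cancel, and R falls as labile heme rises.

It follows that a positive control must change heme inside the cell. Hemin without surfactant can leave R unchanged in leaf discs, even in the cytosol, probably because little enters. A working sensor and a broken one would then both give R(treated)/R(mock) near 1. Extracts cannot settle the matter, since they include hemin stuck to the surface.

The change should therefore come from the plant's own synthesis, which leads to these steps.

1. Cut discs from leaves of equal age, because young leaves have more labile heme.
2. Supply the precursor 5-aminolevulinic acid (ALA) at 0, 0.5, 1 and 2 mM in 20 mM Tris, pH 7.4, for about 24 hours in darkness. More precursor yields more heme, so R should fall.
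3. Give separate discs gabaculine at 0, 125, 250 and 500 µM for 24 hours, going higher if needed. It inhibits ALA synthesis, so R should rise.
4. Divide each R by the mock value for the same sensor and compartment. Use the cytosol, plastids and mitochondria, since nuclei barely respond.
5. Plot baseline R against mKATE2 intensity to confirm that expression level really does cancel.
6. Keep the variant that passes this check and moves most clearly in both directions. It may well be HS1.

The result is a relative reading, with no concentration attached. Total extractable heme need not follow it, because the labile pool is only part of the total.

Results differ among laboratories, and the hemin failure is known from Nicotiana benthamiana discs. Check it in tomato by running hemin beside ALA. A response to ALA alone points to delivery.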